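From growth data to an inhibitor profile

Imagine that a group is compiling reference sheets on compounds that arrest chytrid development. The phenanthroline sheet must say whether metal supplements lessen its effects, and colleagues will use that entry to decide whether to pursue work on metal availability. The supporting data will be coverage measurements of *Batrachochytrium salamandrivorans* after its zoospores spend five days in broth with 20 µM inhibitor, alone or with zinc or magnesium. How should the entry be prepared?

An entry reading "metals make no difference" would turn colleagues away from a real effect. Under these conditions neither metal detectably rescues growth during treatment, but both partly restore it afterwards in plain medium.

The sheet therefore needs separate lines for exposure and recovery. To fill them, test 4, 20 and 100 µM phenanthroline, since a mild dose allows unaided recovery and a severe one leaves no regrowth to compare. Measure coverage on day 5, give all wells an identical change to plain medium, and verify that spores remain. Measure developing sporangia on day 9, comparing supplemented with inhibitor-only wells across independent harvests.

Record the strain, medium and dose. The benefit is established for one strain and is absent in *B. dendrobatidis* at 20 and 100 µM, so other cultures need their own test. Leave the mechanism open, because rescue does not establish a metalloprotease target.

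If supplemented wells lead only on day 9, enter "improves recovery" and keep the follow-up work under consideration. Enter "no detectable benefit under these conditions" only if adjusting the dose also yields no gap.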